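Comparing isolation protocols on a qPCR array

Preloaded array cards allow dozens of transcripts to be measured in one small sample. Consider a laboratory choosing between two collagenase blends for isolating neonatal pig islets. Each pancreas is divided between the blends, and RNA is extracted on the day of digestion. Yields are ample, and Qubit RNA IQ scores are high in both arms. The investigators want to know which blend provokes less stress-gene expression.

Obtain an electrophoretic RNA integrity number (RIN) for every extract before loading any cards. Neonatal pig islet RNA from culture days 0 and 1 should be presumed degraded, with RIN around 2 to 3, probably through acinar RNase activity. Such RNA amplifies poorly yet can earn an acceptable IQ score. Require similar RIN in both arms, preferably 7 or higher, and replace samples below 5. Evidence for this weakness of IQ is limited, so compare it with RIN and reference-gene Ct in both intact and damaged extracts before letting it qualify samples.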